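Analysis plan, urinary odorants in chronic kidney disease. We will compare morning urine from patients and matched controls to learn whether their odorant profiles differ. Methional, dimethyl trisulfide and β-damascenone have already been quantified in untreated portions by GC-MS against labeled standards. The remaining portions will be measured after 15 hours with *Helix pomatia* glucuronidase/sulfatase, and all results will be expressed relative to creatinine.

None of these targets has an obvious conjugation site, yet treatment can raise each tenfold or more, so standards matched to untreated concentrations would be too low. Each spike, added after incubation, will equal untreated concentration × urine volume × a provisional factor: 10 for methional, 15 for dimethyl trisulfide and 30 for damascenone. These factors have limited support, particularly for damascenone, and apply to healthy adults. We will therefore remeasure them in several members of each group, and repeat with adjusted spikes whenever analyte-to-standard ratios leave our 1:5 to 5:1 calibration.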